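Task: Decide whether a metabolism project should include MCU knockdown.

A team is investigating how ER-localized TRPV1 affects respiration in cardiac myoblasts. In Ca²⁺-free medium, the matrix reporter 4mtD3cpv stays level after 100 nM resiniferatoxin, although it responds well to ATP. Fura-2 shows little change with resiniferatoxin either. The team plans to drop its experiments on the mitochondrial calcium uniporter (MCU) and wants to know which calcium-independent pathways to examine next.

Keep MCU in the plan until you have repeated the imaging with mito-R-GECO1. SERCA opposes a gradual ER leak, so the resulting matrix rise can be too small for 4mtD3cpv, with hardly any Fura-2 signal. The ATP control establishes only that a large release is detectable.

1. Express the more sensitive mito-R-GECO1 for 48 hours, then collect red fluorescence at 5-second intervals in Ca²⁺-free medium with 1 mM EGTA.
2. Establish the dose against an ER sensor. Intracellular TRPV1 may require about 10 µM resiniferatoxin, a hundred times the present dose.
3. Add agonist after a baseline, follow the first several minutes, and close with 1 µM ionomycin.
4. Divide each cell's fluorescence change by its background-corrected baseline and compare with vehicle.
5. Exclude matrix alkalinization with a pH probe, and test specificity by TRPV1 knockdown. These checks matter because the approach has had little validation across cell types.

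A confirmed rise justifies testing whether MCU contributes to the respiratory effect. Measure respiration both early and late, because matrix Ca²⁺ can be below baseline after 30 minutes of agonist.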